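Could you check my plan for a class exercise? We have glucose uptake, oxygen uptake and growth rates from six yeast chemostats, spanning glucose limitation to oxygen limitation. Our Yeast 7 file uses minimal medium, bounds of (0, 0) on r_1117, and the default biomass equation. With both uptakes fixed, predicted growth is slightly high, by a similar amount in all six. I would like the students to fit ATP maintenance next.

Maintenance fitting should wait when overprediction is concentrated at high glucose-to-oxygen ratios. In Yeast 7, that calls for closing the unsupported aspartate transporter r_1117 and tracing leftover loops in a flux-minimized solution. Your file already closes it, and your errors are even across conditions, so proceed as planned. Have the students vary one shared maintenance flux, maximize growth for all six cultures at each value, and keep the value with the smallest total squared error. They should finish by checking for a slope near one and residuals centered on zero.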